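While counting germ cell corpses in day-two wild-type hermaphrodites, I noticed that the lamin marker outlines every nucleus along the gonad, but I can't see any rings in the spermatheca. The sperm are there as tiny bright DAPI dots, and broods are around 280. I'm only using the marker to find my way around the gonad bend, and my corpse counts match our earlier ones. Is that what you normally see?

Yes, that's normal. Mature C. elegans sperm have no conventional nuclear envelope or lamina, so there is no rim for a lamin marker to outline. Their chromatin is very tightly condensed, which gives the tiny bright DAPI dots you see. Broods of around 280 show that the sperm are working well, and with your corpse counts matching earlier ones, there is nothing to troubleshoot or any extra control to add.

A few landmarks are useful as you carry on:

- Most germ cell corpses lie in late pachytene, just before and around the bend, so the spermatheca is well outside your scoring region.
- The oocyte next to the spermatheca may also lose its crisp ring as its nuclear envelope breaks down shortly before ovulation. That is normal too.
- The spermatheca's own somatic cells do have a lamina, but a germline-driven marker won't label them, and they can be easy to overlook even with a ubiquitous one.

Keep using the marker for orientation and calling corpses by your usual criterion, such as refractile discs under DIC or CED-1::GFP halos, since lamin signal changes as cells die. Counts rise with age, so the main thing to hold constant between sessions is the number of hours after L4.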